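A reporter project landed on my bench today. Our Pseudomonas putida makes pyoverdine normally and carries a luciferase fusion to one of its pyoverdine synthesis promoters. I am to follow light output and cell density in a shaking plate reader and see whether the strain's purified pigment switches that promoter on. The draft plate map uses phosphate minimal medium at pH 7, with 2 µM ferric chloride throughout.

To see a promoter switch on, I need it off in the reference wells. Ferric chloride is likely to leave it active through iron limitation, so pigment that feeds the cells iron might actually dim the signal.

I'll dispense pyoverdine into iron-free medium, then bring every well to 2 µM with just-prepared ferrous sulfate, letting pigment bind iron before it precipitates. This salt can hold synthesis down for two aerated days with no chelator. Plates may behave differently from flasks, so I'll first verify that undosed wells grow while light per cell stays low.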